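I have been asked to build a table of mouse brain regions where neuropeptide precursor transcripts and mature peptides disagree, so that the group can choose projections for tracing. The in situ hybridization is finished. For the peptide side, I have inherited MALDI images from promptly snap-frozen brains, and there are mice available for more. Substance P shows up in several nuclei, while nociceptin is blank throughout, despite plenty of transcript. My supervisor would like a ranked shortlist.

These images record whatever survives between death and matrix application. Peptidases cut until the brain freezes, pause, and probably resume when the section thaws onto the slide. Nociceptin can disappear entirely that way, so my ranking could reward fragility instead of axonal transport.

I need new brains with the enzymes permanently inactivated. I will preheat a conductive stabilizer to 95 °C, load each brain fresh and whole, evacuate the holder, and begin heating at a fixed delay of no more than a minute after decapitation. Only when the structure-preserving fresh-tissue cycle has ended will I freeze it for storage at −80 °C. Imaging at 150 µm should tolerate the minor distortion.

The evidence on effect size is limited and comes from rats, so I will check both preparations in our mice, calculating substance P(1–9) over intact substance P region by region. More parent together with less fragment would indicate preservation.

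The shortlist will come from the heated brains. None of the inherited blanks can count as evidence of absence.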